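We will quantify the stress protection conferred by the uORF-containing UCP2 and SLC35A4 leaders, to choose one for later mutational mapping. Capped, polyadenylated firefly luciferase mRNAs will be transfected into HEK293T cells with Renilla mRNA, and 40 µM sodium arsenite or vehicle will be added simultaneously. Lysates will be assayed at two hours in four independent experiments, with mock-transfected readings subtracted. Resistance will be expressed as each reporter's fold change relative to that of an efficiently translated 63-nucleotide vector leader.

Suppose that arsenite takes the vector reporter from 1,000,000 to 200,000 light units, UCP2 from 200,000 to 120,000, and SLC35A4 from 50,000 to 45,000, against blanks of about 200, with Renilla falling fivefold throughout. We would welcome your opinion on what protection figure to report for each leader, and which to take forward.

Low output could mimic protection if the signal approached a floor, but the smallest reading is 225 times the blank. Weak translation could also confer resistance if a slow, eIF2-independent step limited initiation. However, uORFs chiefly divert ribosomes that have already loaded with ternary complex. If they diverted a fixed fraction, output would still fall fivefold, to 40,000 for UCP2 and 10,000 for SLC35A4. The observed 120,000 and 45,000 show that relative delivery to the main start codon improves under stress.

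Arsenite could also impair lipid-mediated delivery or damage luciferase, while transfection itself can stress cells. These effects would need to differ severalfold between constructs, yet the enzyme, lysis and substrate are shared, and Renilla falls equally throughout. Simultaneous addition also leaves little time for enzyme to accumulate before stress.

The vector retains 20% of its activity, UCP2 60% and SLC35A4 90%, so the figures to report are 3.0-fold protection for UCP2 and 4.5-fold for SLC35A4, alongside basal outputs of 20% and 5% of vector. SLC35A4 is the one to take forward, provided the ranking holds across experiments, because it offers the wider window with ample signal. Recording each mutant's basal output will help distinguish derepression from lost protection.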